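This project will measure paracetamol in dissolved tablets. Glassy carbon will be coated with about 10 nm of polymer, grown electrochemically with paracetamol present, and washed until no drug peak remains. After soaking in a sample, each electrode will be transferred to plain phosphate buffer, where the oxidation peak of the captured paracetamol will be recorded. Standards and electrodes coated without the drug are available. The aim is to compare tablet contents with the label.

The analysis will use a conventional calibration of peak height. Very thin imprinted films can miss binding when the signal is the blocking of a separate dissolved redox probe, because the extracted film may no longer hinder that probe. Here the current comes from oxidizing paracetamol itself, so no probe needs to be selected.

We will hold soaking time, rinsing and scan settings constant and use a fresh film for every reading. Baseline-corrected peaks from replicate standards will be fitted to i = a + bC within their linear range. Tablet solutions will be diluted into that range, and their concentrations calculated as C = (i − a)/b. Multiplying by the dilution factor and the original solution volume will give the amount per tablet.

Blank soaks will reveal leftover template, and films made without drug will indicate nonspecific uptake. Spiked tablet solutions will show whether excipients alter recovery. We will report each content as a percentage of the label claim, with uncertainty from the calibration and the replicate electrodes.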